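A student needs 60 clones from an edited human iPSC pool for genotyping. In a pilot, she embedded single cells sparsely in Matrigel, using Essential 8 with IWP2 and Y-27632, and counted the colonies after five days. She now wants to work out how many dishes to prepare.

**1. What is the usual calculation, and its flaw?**

Dividing 60 by the pilot's colonies per dish builds in avoidable losses. In albumin-free Essential 8, many isolated, embedded cells die despite Y-27632.

**2. What should she change?**

She should seed with 1% serum albumin plus 10 µM Y-27632, keeping 2 µM IWP2. Survival should approach that with 10% CloneR.

**3. How does she then choose the dish number?**

Because results vary between labs, she should compare triplicates with and without albumin, divide 60 by the better condition's mean count, and round up.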